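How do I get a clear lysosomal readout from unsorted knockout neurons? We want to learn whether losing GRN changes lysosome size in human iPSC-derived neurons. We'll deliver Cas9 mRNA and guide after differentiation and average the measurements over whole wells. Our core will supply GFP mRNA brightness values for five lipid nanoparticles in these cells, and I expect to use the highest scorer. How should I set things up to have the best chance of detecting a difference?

Your sensitivity depends heavily on how much of each culture is edited, because unedited neurons dilute any change in the well average. That makes the particle choice the first thing to settle, and the core's values can't settle it. A particle with several times more GFP output in human stem-cell-derived neurons can yield under half as much editing. You could end up overlooking a real lysosomal effect.

Run a pilot with all five, low scorers included. Use Cas9 mRNA plus the same chemically modified GRN guide, with total RNA held equal and three replicate wells for each. Collect them on the same day, two weeks on, to allow for the slow build-up of indels. Sequence GRN and log how many neurons remain.

Don't assume the low scorers will do better, as that isn't an established pattern. If the core's favourite also tops the pilot, stay with it. In either case, build the lysosome experiment on the particle that gives the most editing while keeping acceptable survival.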